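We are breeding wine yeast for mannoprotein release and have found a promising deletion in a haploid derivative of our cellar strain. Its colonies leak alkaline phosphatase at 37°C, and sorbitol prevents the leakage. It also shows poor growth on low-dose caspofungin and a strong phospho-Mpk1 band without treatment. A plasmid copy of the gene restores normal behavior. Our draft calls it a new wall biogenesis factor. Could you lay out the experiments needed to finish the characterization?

For now, write that the deletion causes constitutive cell wall stress. Excess glycerol can produce all your observations by pushing against a wall that the cell has already strengthened. Heat adds strain, caspofungin prevents strengthening, and sorbitol offsets the pressure. Your plasmid identifies the responsible gene but leaves the mechanism open. The first three steps below matter most.

1. Compare digestion with the parent. Bring washed log-phase cells to an A600 of roughly 0.7 in water, add Zymolyase 20T at 150 µg/ml, and record A600(t)/A600(0). Run each strain without enzyme too, because water is an osmotic shock.

2. Quantify glycerol inside unstressed cells, correcting for culture density. Use fps1Δ as a positive control, and look for a rise of severalfold or more.

3. Delete GPD1 and GPD2 together in your mutant, as a single deletion can miss suppression. Rescore leakage, drug sensitivity and phospho-Mpk1. Homozygous diploids give clearer lysis and pick up suppressors less readily.

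4. Read the results together. Quick digestion with normal glycerol and no rescue supports your draft. Delayed digestion with high glycerol and rescue supports glycerol homeostasis. Leave mixed results unassigned, since true wall mutants can remodel and resist the enzyme.

5. If glycerol is responsible, combine your deletion with fps1Δ. Compare single and double mutants at a semi-permissive temperature, searching around 34.5°C. Overproduction should aggravate the fps1Δ defect, whereas faulty export through Fps1 should add nothing.

6. Confirm by following labeled glycerol release after hypo-osmotic shock. Express release relative to the amount loaded, because channel mutants take up less. Rescue by multicopy FPS1 and resistance to 5–10 mM arsenite, which enters through Fps1, also support poor channel function. Protein abundance is no guide, because poorly active Fps1 can pile up.

The pressure explanation comes from one genetic background, with turgor inferred, so let these tests decide whether it applies to your wine strain.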